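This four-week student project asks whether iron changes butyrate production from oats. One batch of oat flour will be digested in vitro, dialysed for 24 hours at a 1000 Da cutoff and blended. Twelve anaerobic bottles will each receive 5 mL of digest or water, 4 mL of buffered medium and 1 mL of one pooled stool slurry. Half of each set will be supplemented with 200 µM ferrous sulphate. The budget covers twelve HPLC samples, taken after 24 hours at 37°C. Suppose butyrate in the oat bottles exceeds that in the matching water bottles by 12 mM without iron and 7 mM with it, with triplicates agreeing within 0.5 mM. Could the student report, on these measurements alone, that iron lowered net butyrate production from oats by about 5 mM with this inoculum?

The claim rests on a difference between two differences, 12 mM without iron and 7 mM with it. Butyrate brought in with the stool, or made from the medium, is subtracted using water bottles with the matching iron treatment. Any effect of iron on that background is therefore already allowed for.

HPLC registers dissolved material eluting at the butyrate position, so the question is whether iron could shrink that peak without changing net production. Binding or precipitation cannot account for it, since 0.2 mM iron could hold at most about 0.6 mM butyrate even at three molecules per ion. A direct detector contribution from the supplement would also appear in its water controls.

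Part of the peak could also have arrived with the oats, either as butyrate or as something eluting beside it. Nobody has measured what dialysis left behind, and the water bottles cannot correct for it, so neither 12 nor 7 mM is individually proven to be production.

Would that unknown amount differ between the treatments? Every oat bottle receives 5 mL of the same blended digest, so each starts with the same contribution. The net changes relative to water are 12 minus that amount and 7 minus that amount, and they differ by 5 mM whatever it is. A starting measurement would leave the comparison unchanged.

The accompanying sulphate could support butyrate oxidation, but at about two butyrate molecules per sulphate, 0.2 mM would directly remove only 0.4 mM. Triplicates agree within 0.5 mM, a tenth of the effect, so scatter is no explanation either. A single endpoint cannot separate lower production from greater consumption, but the word net covers both.

Yes, the student can report on these measurements alone that iron, supplied as 200 µM ferrous sulphate, lowered net butyrate production from the oat digest by about 5 mM over 24 hours with this inoculum.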